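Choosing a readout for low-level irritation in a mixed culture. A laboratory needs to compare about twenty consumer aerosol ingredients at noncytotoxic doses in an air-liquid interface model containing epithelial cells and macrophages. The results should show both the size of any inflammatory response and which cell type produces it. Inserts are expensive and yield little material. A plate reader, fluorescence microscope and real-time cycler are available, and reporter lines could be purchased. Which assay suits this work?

I would use multiplex RNA fluorescence in situ hybridization (FISH) to identify the responding cells, paired with an IL-8 ELISA on medium from the same insert to measure the size of the response. FISH can reveal a few activated macrophages that would disappear in a bulk measurement, and neither assay requires changing your model.

1. Run a pilot at 4, 8 and 24 hours, since transcripts often fade while protein is still accumulating. Include clean air, vehicle, LPS at 100 ng/mL and TNF at 10 ng/mL, then choose one harvest time.
2. Screen each ingredient at two doses in three independent runs, with vehicle and positive controls in each. Confirm that LDH release stays near vehicle levels.
3. Collect basolateral medium and a small apical wash for ELISA, expressing results relative to that run's vehicle.
4. Fix every insert in 4% formaldehyde for about 30 minutes and store as the FISH kit directs. Halve the membranes to keep a spare.
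5. Probe for CXCL8 and IL1B, with PTPRC to identify macrophages, starting with controls and clear or borderline hits. Score signal per cell and percentage positive in roughly 200 cells of each type, treating independent runs as your replicates.

Reporter lines can be better if you expect ongoing screening and can use cell lines. Distinguishable NF-kB luciferases in the two cell types give both size and source on a luminescence plate reader, but they cover only one pathway, and the rebuilt model needs validating at the air-liquid interface. Include a weak irritant checked against FISH, since a bright LPS control shows only that strong activation is detectable.

Whole-insert qPCR is better for surveying many genes, although it cannot assign their source. If FISH is too expensive, immunostain for cytokines and CD45 after about four hours of brefeldin A. This is less sensitive and needs separate inserts because it blocks secretion.

Before screening, spike each ingredient into an IL-8 standard and the LDH positive control, since surfactants can distort both assays. Also check that your apical wash leaves the macrophages attached.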